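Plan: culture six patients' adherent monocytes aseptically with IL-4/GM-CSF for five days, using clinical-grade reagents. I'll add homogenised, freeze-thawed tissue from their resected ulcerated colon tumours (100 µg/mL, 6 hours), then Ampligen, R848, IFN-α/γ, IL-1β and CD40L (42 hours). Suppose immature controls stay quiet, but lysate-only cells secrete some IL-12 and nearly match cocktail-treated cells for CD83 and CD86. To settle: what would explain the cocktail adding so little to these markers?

The tempting reading is that tumour material matures the cells and makes the cocktail largely redundant. Quiet immature controls show that the medium, plastic and handling are not activating, but those cells never receive lysate, so they cannot reveal what arrives with the tissue.

An ulcerated colon tumour has been exposed to faeces, and bacteria colonise its damaged surface and necrotic tissue. Aseptic culture does not remove them. Homogenising and freeze-thawing neither sterilise reliably nor destroy endotoxin, flagellin or bacterial lipoproteins. Roughly a nanogram of endotoxin per millilitre can substantially mature these cells, which is only one part in 100,000 of the lysate dose by mass. That burden is quite plausible for this tissue, and six hours is long enough to trigger maturation even if the lysate is then washed away.

Endogenous danger signals from necrotic cells could also contribute. However, sterile freeze-thaw lysates usually mature dendritic cells weakly and can even suppress them. Nearly full CD83 and CD86 expression together with IL-12 fits microbial stimulation much better.

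The likeliest explanation is therefore that gut bacterial products in the lysate have already driven these markers close to their ceiling, leaving the cocktail little room to raise them. Each lysate should be cultured aerobically and anaerobically and assayed for endotoxin with a spike-recovery control. Polymyxin B or TLR4 blockade should reduce the response, although other bacterial ligands may sustain part of it, and an identically processed lysate of a clean colon cancer line should do little. The cocktail may still add considerable function, which is better judged by IL-12p70 output and T-cell stimulation. These preparations should not be given to patients until sterility and endotoxin are resolved, which may require cleaner tissue from well away from the ulcer, since antibiotics, irradiation and sterile filtration will not reliably remove endotoxin.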